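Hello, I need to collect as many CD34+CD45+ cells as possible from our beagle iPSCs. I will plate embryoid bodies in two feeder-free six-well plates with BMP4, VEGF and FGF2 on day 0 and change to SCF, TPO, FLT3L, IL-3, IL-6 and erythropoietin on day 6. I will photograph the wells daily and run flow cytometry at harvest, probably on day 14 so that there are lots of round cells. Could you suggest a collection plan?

Bring the harvest forward to day 7. In this protocol, CD34+CD45+ cells appear mainly on days 6–7 and are undetectable by day 9. Round cells keep increasing until day 18 but turn almost entirely erythroid, so your photographs would be a misleading guide. If you need more cells, plate more wells. The window is not established across lines, so count viable double-positive cells in replicate beagle wells daily on days 5–9 and on day 14. Collect on day 7 unless those counts point to another day.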